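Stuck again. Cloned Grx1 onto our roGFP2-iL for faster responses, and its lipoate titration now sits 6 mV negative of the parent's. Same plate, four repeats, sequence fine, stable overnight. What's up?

Probably nothing is wrong. An N-terminal Grx1 can make a roGFP's midpoint a few millivolts more negative. Catalysis can't move an equilibrium, but attaching a domain changes the protein itself, possibly by straining the barrel. Overnight stability argues against slow equilibration, so your shift may well be real. It is close to the usual error between preps, though, and four repeats would faithfully reproduce a calibration or prep bias.

Check the endpoints first, since 6 mV is only about 12 percentage points of oxidation at mid-curve. Give each protein its own fully reduced and oxidized wells, using 10 mM DTT and about 1 mM diamide, and its own intensity correction at the denominator wavelength. Fitting raw ratios shifts the apparent midpoint, so reanalyze if you did that.

The other candidate is carryover. The iL midpoint lies well positive of lipoate's, so the informative wells contain little dihydrolipoate, and leftover DTT or oxidized protein can shift their potential. Desalt both proteins into the same degassed buffer and titrate at about 0.25 and 1 µM. A gap that shrinks on dilution points to the samples disturbing the buffer.

If it survives both checks, ideally with a fresh prep, use the fusion's own measured midpoint and move on. Borrowing the parent's would make your potentials 6 mV too oxidizing. What matters more is whether you gained speed, so compare both proteins after a step change in GSH/GSSG, which is the couple Grx1 actually works with.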